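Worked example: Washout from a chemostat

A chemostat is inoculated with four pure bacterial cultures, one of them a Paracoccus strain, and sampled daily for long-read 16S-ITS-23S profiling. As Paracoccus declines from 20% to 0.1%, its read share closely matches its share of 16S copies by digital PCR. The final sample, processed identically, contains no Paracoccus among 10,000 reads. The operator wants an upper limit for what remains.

Apply the standard 95% bound of 3/N, where N is the read count, to obtain 0.03% of 16S copies. This bound fails when recovery is poor: long amplicons can miss a genus forming a tenth of a community, so depth and detections elsewhere cannot alone support a ceiling. Here, however, digital PCR has shown proportional recovery of the same strain in the same vessel, down to low abundance. Because performance is inconsistent across laboratories, verify that agreement afresh before extending the calculation to another strain or protocol.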